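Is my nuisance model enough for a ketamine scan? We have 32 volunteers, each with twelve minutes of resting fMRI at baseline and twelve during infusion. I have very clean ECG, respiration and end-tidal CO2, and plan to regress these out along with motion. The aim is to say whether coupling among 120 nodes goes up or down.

Add spatial independent component analysis (ICA), because it can reverse your answer. Ketamine alters physiology, and artefacts that survive your regressors can resemble stronger coupling. Physiological or tissue regression can give mainly increases where ICA cleaning gives mainly decreases. Keep your recordings, though, since ICA misses global noise.

1. Decompose each run, classify components with FIX, and review the labels at baseline and on drug.
2. Jointly regress out noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and CO2. Apply the same 0.01 Hz high-pass to data and regressors.
3. Rerun with only physiology, only white matter and cerebrospinal fluid, and only ICA, always retaining motion.
4. Phase-randomise each ICA and physiological regressor until its absolute correlation with the original is under 0.1. Add these to the tissue model. Reproducing the ICA result this way points to nonspecific signal loss.
5. Test atanh(r_drug) − atanh(r_baseline) across volunteers in each pipeline, controlling the false discovery rate.

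Call shared changes robust and the others pipeline-dependent. Leading with ICA is reasonable here, although it can discard neural signal.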